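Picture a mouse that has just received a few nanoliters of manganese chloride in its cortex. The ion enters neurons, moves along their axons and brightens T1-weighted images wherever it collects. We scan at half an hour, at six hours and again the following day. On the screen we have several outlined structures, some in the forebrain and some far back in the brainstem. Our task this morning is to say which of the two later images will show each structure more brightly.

You will want to assign distant structures to the later image. First, divide path length by about five millimeters per hour. Even the brainstem is reached within roughly two hours, so ask instead what still supplies each structure once the injection site empties. Predict fading for direct targets, and gains downstream of a heavily loaded relay such as the striatum. With a cingulate injection, that means the distant locus coeruleus dims while the nearer pallidum and nigra brighten. This rule is provisional, so check your source and each target in both images.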